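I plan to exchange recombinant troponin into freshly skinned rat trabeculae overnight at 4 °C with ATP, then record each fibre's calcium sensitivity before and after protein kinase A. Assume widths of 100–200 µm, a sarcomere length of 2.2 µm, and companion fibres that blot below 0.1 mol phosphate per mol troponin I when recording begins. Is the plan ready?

Variation between fibres is the usual worry, but each of yours is its own control. The long incubation of unfixed tissue is more interesting, because surviving enzymes can alter a protein while it waits. Such exchanges can leave troponin I around 0.9 mol/mol, probably through retained kinases, masking a later kinase response. That calls for lambda phosphatase between exchange and measurement.

For masking to occur, though, the phosphate must be there at baseline. Your companion fibres have been through the whole night and, on your assumption, already meet the target for phosphatase treatment. Adding it would needlessly strip other contractile proteins. Go ahead: mount the exchanged fibres, record the baseline and apply your kinase.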